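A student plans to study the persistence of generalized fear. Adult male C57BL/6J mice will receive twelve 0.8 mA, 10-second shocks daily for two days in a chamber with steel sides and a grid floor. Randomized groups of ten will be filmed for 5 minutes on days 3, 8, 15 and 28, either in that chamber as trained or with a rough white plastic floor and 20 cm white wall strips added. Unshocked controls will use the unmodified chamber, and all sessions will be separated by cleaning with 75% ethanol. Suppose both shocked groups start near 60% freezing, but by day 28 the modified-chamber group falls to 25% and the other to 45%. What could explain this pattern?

The modified chamber retains the original enclosure and ethanol odour, so one might ask whether the mice can distinguish it at all. If they could not, however, both randomized groups should follow the same course. A reliable difference of 25% versus 45% shows that the floor and wall changes do influence behaviour. Similar freezing on day 3 is therefore reasonably read as strong generalization to a related context, which is expected after 24 intense shocks.

The most likely explanation for the later separation is that each five-minute test is also an exposure without shock. In the modified chamber, fear is driven by only some of the training cues, while the new floor and walls have never accompanied shock, so extinction and discrimination can develop faster. The original chamber, including its grid, retrieves the shock memory more fully and sustains more freezing. Time alone tends to broaden contextual fear, which favours learning across tests as the explanation. Under this repeated testing schedule, generalized fear is less persistent than fear of the training context.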